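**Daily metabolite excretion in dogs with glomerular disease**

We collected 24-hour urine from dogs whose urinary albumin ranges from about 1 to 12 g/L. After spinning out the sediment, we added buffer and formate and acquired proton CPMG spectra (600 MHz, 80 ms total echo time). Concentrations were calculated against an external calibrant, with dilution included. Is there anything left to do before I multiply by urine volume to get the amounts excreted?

**Accepted answer:** A metabolite in fast exchange with albumin gains linewidth in step with the CPMG area it loses. Your current figures may therefore understate excretion most in the dogs leaking the most protein, and the widths let you repair that.

Prepare protein-free standards containing formate, shim well, and match the urine runs for buffer, temperature and apodization. For each dog, deconvolve one resolved line per metabolite and take its half-height width in Hz. Deduct the standard's width. Also deduct however much wider formate is in that urine than in the standard, since this nonbinding compound reveals the shim contribution.

Multiply the concentration by 1 + 0.567 × the remainder, and then by urine volume. A remainder of 0.35 Hz adds about 20%. A clearly negative one suggests a bad fit or reference.

Treat these as estimates, because the slope is empirical and specific to your field and echo time. Test it on dog urine by extracting several aliquots with methanol. Adjustments under about 10% may not help, and slowly exchanging or vanished peaks cannot be rescued.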